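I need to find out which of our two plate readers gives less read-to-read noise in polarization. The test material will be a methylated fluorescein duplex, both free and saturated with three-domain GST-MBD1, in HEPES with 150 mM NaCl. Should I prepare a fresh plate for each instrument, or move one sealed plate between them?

A binder with repeated domains can hold its partner for reasons unrelated to the intended mark, probably by accumulated charge attraction. This fusion can show essentially no methylation preference at 150 mM NaCl, and may need 400 mM and 1.5 µM protein to separate full from hemimethylation. Reports conflict, so a methylation assay would call for checking that.

But poor selectivity only misleads when there are two targets to tell apart. I have one duplex and need only steady low and high signals. Bound probe tumbles slowly whatever holds it, so the buffer stays.

I'll use one plate, which removes pipetting differences, alternate it between instruments, and compare the standard deviations of repeated reads.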